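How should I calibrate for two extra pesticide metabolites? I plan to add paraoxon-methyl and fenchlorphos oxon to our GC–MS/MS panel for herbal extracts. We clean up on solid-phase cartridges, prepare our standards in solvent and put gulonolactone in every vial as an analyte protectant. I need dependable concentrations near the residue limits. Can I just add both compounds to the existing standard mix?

Compare spiked extract with solvent standards before you rely on that curve. People expect matrix to boost oxon signals and protectant to level things out. Yet in Daikenchuto, after C18 and aminopropyl cleanup with 0.1% gulonolactone, these two read about half their true level while precision and ion ratios look fine. Other herbs need their own check.

Spike finished blank extract and solvent at the residue limit, with protectant in both. Wait your normal standing time, then inject them alternately, three times each. Subtract any unspiked extract signal and divide the extract response by the solvent response.

Below 70%, drop solvent calibration for that compound. At 70–120% with a relative standard deviation of 20% or less, keep it provided pre-extraction spikes meet those criteria against fresh standards. Investigate anything else.

For a low reader, try standards made in blank extract, or standard addition, with equal standing times throughout. Neither is a proven cure for this loss, so adopt one only when independent pre-extraction spikes pass the same criteria across your reporting range.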